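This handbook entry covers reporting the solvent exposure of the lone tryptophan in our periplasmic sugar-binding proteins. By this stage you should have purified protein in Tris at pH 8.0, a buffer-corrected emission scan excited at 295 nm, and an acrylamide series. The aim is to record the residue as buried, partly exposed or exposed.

1. Scan a tryptophan-free variant at matching concentration, pH and settings before classifying anything. Some protein tyrosines ionize near pH 8, absorb at 295 nm and emit at 340-345 nm, imitating partly exposed tryptophan.
2. Use peak position and quenching only if that variant is essentially dark, because buffer correction leaves tyrosinate emission intact.
3. Otherwise, incorporate 7-azatryptophan using a tryptophan auxotroph, excite at 310 nm and read near 380 nm, which isolates the site.
4. Verify that unlabelled protein gives no band and labelled protein binds sugar normally, so that the signal is specific and relevant.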